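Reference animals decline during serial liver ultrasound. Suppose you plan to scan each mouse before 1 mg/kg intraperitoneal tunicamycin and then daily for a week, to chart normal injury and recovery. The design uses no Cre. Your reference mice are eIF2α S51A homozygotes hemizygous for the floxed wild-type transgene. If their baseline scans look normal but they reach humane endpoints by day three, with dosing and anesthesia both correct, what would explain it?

This transgene restores resting health but does not protect homozygotes against this challenge. They undergo extensive hepatocyte death and die within three days, even without Cre, while most heterozygous carriers survive. Too little wild-type protein is the likely reason, since the transgene adds much mRNA but little protein. Uneven expression could instead leave some cells unrescued.

A normal baseline scan cannot establish a normal stress response. Analyze these homozygotes separately as possible partial loss-of-function mutants, and build the reference curve from Cre-negative heterozygous littermates that carry the transgene.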